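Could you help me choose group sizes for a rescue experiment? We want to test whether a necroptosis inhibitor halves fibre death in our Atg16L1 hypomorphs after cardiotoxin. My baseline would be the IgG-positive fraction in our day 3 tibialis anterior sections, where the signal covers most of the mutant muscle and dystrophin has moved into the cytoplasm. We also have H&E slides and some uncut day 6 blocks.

These signals arise in permeable fibres, including ones that apparently survive, so your baseline could overstate death by tens of percentage points. Internalised dystrophin cannot settle it.

First rescore blind. Positive fibres with normal size and shape, peripheral nuclei and no neighbouring infiltrate are leaky. Infiltrated, typically shrunken or irregular ones are necrotic. Base group sizes on the between-mouse mean and variance of 100 × necrotic / total fibres.

Evidence for survival is thin, so cut those day 6 blocks. Full-sized, IgG-negative fibres with peripheral nuclei in that region support it, while small, centrally nucleated ones indicate replacement.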